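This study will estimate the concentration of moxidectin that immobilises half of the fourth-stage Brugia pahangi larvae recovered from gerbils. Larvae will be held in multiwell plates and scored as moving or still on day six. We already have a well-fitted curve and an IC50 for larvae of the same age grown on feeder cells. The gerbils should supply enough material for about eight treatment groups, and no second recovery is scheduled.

A quick repeat of the existing dilutions could wrongly label moxidectin inactive. In heartworm, cultured larvae stay motile but are stunted, and host-reared larvae can need over a hundred times more moxidectin for paralysis. That evidence is thin and comes from another species, so we will measure the shift in Brugia.

The series will therefore reach 1,000 times the cultured IC50, solubility permitting. Groups will receive vehicle or 1, 10, 30, 100, 200, 300 or 1,000 times that value. Doses that precipitate in complete medium will be dropped beforehand, vehicle will match the highest solvent level, and concentrations will be reported as nominal. Cultured larvae will run concurrently, with added lower doses, and length and moulting will be recorded for both sources.

Percentage immotile at concentration C will be fitted as bottom + (top − bottom) × C/(IC50 + C), separately by source. The shift is the host-reared IC50 divided by the cultured IC50. Estimates lacking an upper plateau will be marked approximate. If responses stay below 50%, we will report only a lower bound.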